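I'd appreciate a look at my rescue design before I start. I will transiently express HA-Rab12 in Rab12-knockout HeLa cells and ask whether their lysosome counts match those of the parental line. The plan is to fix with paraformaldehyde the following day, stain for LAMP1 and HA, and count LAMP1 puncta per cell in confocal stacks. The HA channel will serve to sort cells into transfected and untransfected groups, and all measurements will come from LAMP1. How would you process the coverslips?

Fix every group directly and identically, so that the lysosomes you count are disturbed as little as possible.

Expect the HA stain to look diffuse. That becomes a problem when someone wants to locate overexpressed Rab12 in HeLa cells, where a soluble surplus is thought to veil a Golgi pool. They would release the cytosol with cold digitonin before fixing and, since labs report differing patterns, compare the result with a Golgi marker and unextracted cells. Your HA channel only answers whether a cell expresses the construct. A cell filled with signal answers that well, and washing protein out could make a weak expresser look negative.

1. Plate parental and knockout cells at similar density. Transfect knockouts with HA-Rab12, and give empty vector to separate coverslips of both lines.
2. The next day, rinse in PBS and fix in 4% paraformaldehyde for 15 minutes at room temperature.
3. Wash, then permeabilize and block under the conditions that suit your LAMP1 antibody. Saponin with BSA is a common choice, with saponin kept in the antibody solutions.
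4. Apply LAMP1 and HA antibodies from different host species, followed by well-separated fluorescent secondaries. Include an HA-only coverslip to make sure bright cells do not bleed into the counting channel.
5. Acquire stacks through the full cell depth with fixed settings, choosing fields without looking at LAMP1.
6. Set the HA threshold from the empty-vector knockouts and classify the cells before counting.
7. Count puncta with one segmentation rule for all groups. Repeat with independent transfections and treat those as your replicates.

First establish that empty-vector knockouts differ from parental cells, since otherwise there is nothing to rescue. Then ask whether HA-positive knockouts move toward the parental count. Your fixation plan suits this question, so go ahead with it unchanged.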